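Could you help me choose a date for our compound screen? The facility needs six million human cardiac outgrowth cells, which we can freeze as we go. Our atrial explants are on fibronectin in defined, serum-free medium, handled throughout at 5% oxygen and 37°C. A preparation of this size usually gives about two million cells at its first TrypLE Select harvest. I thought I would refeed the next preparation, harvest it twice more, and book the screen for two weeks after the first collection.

Repeat yields depend on the dish remaining adhesive, and a single TrypLE harvest can spoil that, probably by digesting the fibronectin. Without serum to replenish attachment proteins, new cells may clump or withdraw into the explants. With refeeding alone, you can count on only your first two million.

After each collection, wash out the enzyme, keeping the fragments seated. Add 10 µg/mL fibronectin in saline, about 5 mL per 100 mm dish, for 30 minutes at 37°C. Then change to complete medium. Do this whenever the explants are going back into culture, and check that cells advance outward afterward.

With your oxygen and temperature control, dishes may approach confluence in two to five days, but allow a week per round.

Hold off booking until you have measured the later yields. The effect is thinly documented, may vary between setups, and has no established recovery figure. Allocate weighed tissue from several donors to refeeding, recoating or medium with 10 µg/mL fibronectin. Use viable yield per milligram and the second-to-first ratio to judge how many rounds six million will take.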